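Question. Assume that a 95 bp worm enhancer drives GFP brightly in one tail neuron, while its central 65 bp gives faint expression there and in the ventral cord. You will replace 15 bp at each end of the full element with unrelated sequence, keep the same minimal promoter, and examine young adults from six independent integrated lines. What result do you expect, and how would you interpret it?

Model answer. Insertion site effects are the obvious worry, but six independent lines should expose those. The harder problem is predicting a substitution from a deletion. These produce different junctions and spacing, and a shortened regulatory element may have a different balance of activation and repression from its parent.

The faint, broadened pattern suggests that this core is no miniature of the enhancer. Expecting the substituted element to copy it could badly underestimate the ends.

No particular pattern can be promised, and total silence is a real possibility. For unknown reasons, a core that suffices alone can fail between mutated flanks, so its sufficiency does not make them dispensable. I would compare deletion with substitution for each end and for both, scoring tail and cord separately beside the intact element. I would verify the transformation marker in dark lines, then test a second replacement sequence and intermediate native truncations before blaming an accidentally created repressor site.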